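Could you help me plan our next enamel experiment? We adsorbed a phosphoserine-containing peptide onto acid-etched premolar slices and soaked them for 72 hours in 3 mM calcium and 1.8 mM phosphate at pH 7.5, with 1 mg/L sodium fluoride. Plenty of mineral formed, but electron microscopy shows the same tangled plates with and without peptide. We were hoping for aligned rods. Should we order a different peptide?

Most people would redesign the peptide, but a good replacement could look just as bad in that buffer. It is strongly supersaturated, so spontaneous precipitation probably swamps any growth the coating directs. Trace fluoride does not guarantee alignment.

Keep your peptide and switch to artificial saliva at 37 °C, renewed daily for about six days. Include uncoated and unmodified-peptide slices, which should gain little mineral. Then look in cross-section for aligned crystals continuous with the enamel. The timing rests on limited evidence, so incubate longer if only the coated slices show a thin ordered layer.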